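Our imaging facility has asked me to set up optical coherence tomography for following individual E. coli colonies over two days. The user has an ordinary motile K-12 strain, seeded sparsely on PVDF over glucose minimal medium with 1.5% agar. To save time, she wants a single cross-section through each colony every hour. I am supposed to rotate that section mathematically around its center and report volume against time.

Rotating one section only works if the colony is axially symmetric. I cannot count on the stiff agar for that, because cells can still use their flagella on the membrane. With lopsided colonies, my volumes would depend on scan direction.

Her question concerns growth, so I will ask for a ΔfliC derivative and use it throughout. Its phase-variable adhesins can stay, as symmetry does not require deleting them. This fix has narrow support, so I will first scan both strains along several directions at 24 hours and check that the ΔfliC sections and replicates agree.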